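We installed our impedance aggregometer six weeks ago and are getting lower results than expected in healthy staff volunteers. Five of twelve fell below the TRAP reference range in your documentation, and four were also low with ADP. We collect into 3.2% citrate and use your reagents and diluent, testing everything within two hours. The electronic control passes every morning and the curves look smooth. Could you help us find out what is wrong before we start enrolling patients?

The likeliest explanation is that the reference range was established with a different anticoagulant. Impedance ranges are often based on hirudin blood, and citrate gives lower results because it binds calcium. Please check the sample type stated beside the range. Your smooth curves and passing control make an instrument fault unlikely, although that control doesn't test reagents or sample handling.

Next, check which diluent you have. Rested citrated samples normally need saline containing 3 mM CaCl₂ for ADP and TRAP, and plain saline will lower their results. Timing could also contribute, because "within two hours" allows both unrested and ageing samples. Check whether the low samples were run within minutes of the draw. That early, calcium saline can lower TRAP responses instead of raising them, and ADP tends to read low with either diluent. Exactly when this wears off is uncertain, so aim for 30 to 60 minutes, with fully filled tubes kept at room temperature and carried by hand.

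The quickest check is to draw citrate and hirudin tubes together from four or five volunteers, including some who were low. Test both at 45 minutes with freshly reconstituted reagents, using calcium saline for citrate and plain saline for hirudin. If only hirudin is in range, the anticoagulant explains it. If citrate recovers too, suspect the earlier timing, diluent or reagent storage. If both remain low, check platelet counts (in EDTA) and medication, then send us the traces and lot numbers so we can investigate reagents, pipetting and temperature.

Before enrolling, either switch to the range's stated tube and verify it in 20 healthy donors (no more than two outside), or establish your own citrate range, ideally from 120. A provisional range from about 40 may suffice for research. Use the same diluent and testing interval for donors and patients.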